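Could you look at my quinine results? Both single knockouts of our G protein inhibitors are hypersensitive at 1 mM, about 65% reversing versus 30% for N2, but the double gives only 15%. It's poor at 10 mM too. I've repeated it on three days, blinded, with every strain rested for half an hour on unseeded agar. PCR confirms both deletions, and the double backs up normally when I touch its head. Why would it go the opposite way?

My best bet is that the double still has too much signaling after half an hour off food. Losing one inhibitor raises the gain, whereas losing both could overload ASH, the main quinine sensor, and reduce its output. Food deprivation is thought to dampen that excess. Single rgs-2 and rgs-3 mutants go from defective to hypersensitive by about 30 minutes, but their double needs 45 to 60, so even a matched wait can give opposite phenotypes. Your genes may differ, so check with a time course. Your blinded repeats make the result convincing, and normal head touch shows that backing works, although it tests different sensory neurons.

Start by testing all four genotypes at 10, 30, 45 and 60 minutes off food with buffer, 1 and 10 mM quinine. Stagger transfers and use at least 40 fresh worms per condition across three days. Give each worm only one drop to avoid adaptation. Plot each mutant's difference from time-matched N2, test for a genotype-by-time interaction, and go longer if the double is still rising. Recovery at 10 mM with hypersensitivity at 1 mM would fit excess signaling.

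If it doesn't recover, I'd consider three explanations, in this order:

- Signaling stays excessive or is desensitized. Test buffer and 0.01, 0.03, 0.1, 0.3 and 1 mM quinine. Better responses at lower doses would strongly support overload, though a flat curve could still mean chronic adaptation. Reducing signaling should then restore avoidance, so try removing one copy of a relevant G alpha, such as odr-3 or gpa-3.
- ASH is damaged or has developed abnormally. Excess G protein activity can disrupt sensory cilia. Check DiI filling and responses to 1 M glycerol and nose touch. Failed filling points to a structural defect, while normal filling and responses suggest a problem confined to quinine signaling. If it is structural, rescue will probably require expression during development.
- A background mutation came through the cross. PCR for the deletions wouldn't reveal this. Test an independently rebuilt double, or restore either gene, which should return the animals to single-mutant hypersensitivity. Use a single-copy or low-dose transgene, since excess inhibitor can itself suppress avoidance.

If those tests leave it unresolved, image ASH calcium during quinine exposure, matching time off food to the behavior. A weak response would favor desensitization or failed transduction, while a large or prolonged one would direct you to synaptic output.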